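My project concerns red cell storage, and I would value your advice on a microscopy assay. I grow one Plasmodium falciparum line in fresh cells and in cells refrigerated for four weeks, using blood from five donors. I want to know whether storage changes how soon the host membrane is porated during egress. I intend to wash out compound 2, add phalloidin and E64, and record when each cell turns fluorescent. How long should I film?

Let a pilot without E64 decide, and keep it out of the main comparison too. Poration still happens under E64, but it can take around twice as long and be far more variable. Storage might also alter how the membrane responds to the proteases E64 inhibits, so treating both groups alike could still conceal a difference.

1. Give both cultures the same 4–6 hours in 1 µM compound 2.
2. Wash into 37°C medium with phalloidin, taking washout as time zero.
3. Film from four minutes to about 30, then adjust the window to cover the slower group.
4. Use rapid frames, since dye enters only seconds before rupture. Where entry is missed, report rupture as its upper bound.
5. Record already ruptured cells as events at or before four minutes, and report the unruptured fraction.
6. Calculate the stored-minus-fresh difference for each donor.

A separate E64 well can show whether stored cells porate at all. Reports of the delay are mixed and masking is poorly established, so use those wells to check whether your times and donor differences shift.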